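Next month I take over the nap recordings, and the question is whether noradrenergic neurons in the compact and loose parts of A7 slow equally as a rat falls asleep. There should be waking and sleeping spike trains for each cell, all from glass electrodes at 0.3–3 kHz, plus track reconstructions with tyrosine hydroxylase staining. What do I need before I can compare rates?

Above all, I need a defensible cell list. My instinct is to take fat spikes with a notch, but in rat A7 most candidates are unnotched, and their widths run into the ordinary range. The useful feature is how late the trough falls relative to the first phase. That holds in both parts of the nucleus and in both states, so one rule will cover everything.

On each identically filtered, peak-up average, I'll take onset-to-trough time and divide it by the time from onset to the baseline crossing after the peak. Ordinary cells should land near 1.5, or I'll recheck my measurement points and filter. Anything beyond roughly 1.7 is a candidate.

I can't take that threshold on faith, so I'll look for a gap before opening the sleep rates, and see whether the ratio picks out the regular 1 Hz waking cells in stained territory better than trough time alone. I won't force a split.

Since other neurons can pass too, I'll admit only candidates surrounded by tyrosine hydroxylase-positive cells, with steady, slow waking discharge as backing.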